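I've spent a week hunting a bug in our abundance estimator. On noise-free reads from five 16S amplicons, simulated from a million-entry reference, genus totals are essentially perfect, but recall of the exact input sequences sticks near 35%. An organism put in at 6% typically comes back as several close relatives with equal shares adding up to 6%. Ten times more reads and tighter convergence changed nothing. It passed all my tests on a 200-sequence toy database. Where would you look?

I'd look at the reference, because your estimator is probably fine. Among a million unclustered entries, expect most to have a relative that is identical across all five amplicons, even if these cover most of the gene, so 35% is plausible. The reads cannot distinguish them, so an estimator that starts them equal leaves them equal, with the correct total. More reads or tighter convergence cannot help, and your toy database probably had no such ties.

To confirm it, take the 6% organism and the relatives sharing its abundance, extract their amplicons with your exact primer, trimming and read length settings, and compare them. I expect identical sequences, and so identical columns in your read-to-reference matrix.

If so, group references by their combined amplicon sequences, including which regions amplify, and estimate one abundance per group. Count the fraction of entries that amplify and are alone in their group, since it varies with primers and database. If you drew inputs at random, it should be near your 35%. Report each group with its members and their lowest common taxon, and score recall on groups, which should be close to perfect. Adding a deliberately indistinguishable pair to the toy database makes a good regression test.

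If the relatives do differ within the sequenced bases, find where that difference gets discarded, such as mismatch-tolerant matching that scores near and exact hits equally, or truncation when building the index.

Should you really need the exact entries, you need more informative data, such as full-length 16S or shotgun reads. Another short amplicon would shrink the groups but probably leave most entries tied. Forcing a sparse solution would only choose an arbitrary winner.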